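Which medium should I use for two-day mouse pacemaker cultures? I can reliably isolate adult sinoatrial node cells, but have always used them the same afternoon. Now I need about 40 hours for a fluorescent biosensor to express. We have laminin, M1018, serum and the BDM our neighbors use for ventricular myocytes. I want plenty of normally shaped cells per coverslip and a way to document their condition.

Use 20 µM (S)-nitro-blebbistatin, which keeps both cell length and the spindle-shaped fraction near their starting values. With 10 mM BDM, expect shortening and rounding by 40 hours, just as with no contraction blocker. A few cells will still look freshly isolated, so browsing for good ones gives false reassurance. Regular blebbistatin at around 6.5 µM retains length, but sacrifices some spindles and has autofluorescence that hampers FRET.

1. Divide every isolation among the supplements you are considering and an unsupplemented control.
2. Plate on laminin in medium with 10% serum and the assigned drug. Take time-zero images of wide fields chosen at random.
3. After four hours at 37°C, change to serum-free medium containing the same drug and your vector.
4. Image random fields again at 40 hours. Unbiased sampling matters most, so never move the stage to find nicer cells.
5. Compute 100 × elongated cells / all cells, keeping rounded cells in the denominator. Log cells per field to reveal detachment.
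6. Measure length along the midline and say whether rounded cells were included. Present it beside spindle percentage, starting both axes at zero, because spindles can become scarce while staying long.
7. Run about three isolations first. Use their variability and the drop in BDM to set the final sample size.
8. Wash out the drug before testing function. Compare firing rate, maximum diastolic potential, action potential amplitude and membrane HCN4 staining with fresh cells. If you have transgenic cAMP reporter mice, compare isoproterenol dose responses too. Expect these to stay similar with (S)-nitro-blebbistatin.

The evidence is limited and laboratories do not all agree, so confirm the benefit in your own dishes. Do not assume it extends past 40 hours or to other species. BDM may still do for a project needing just a few cells to patch.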